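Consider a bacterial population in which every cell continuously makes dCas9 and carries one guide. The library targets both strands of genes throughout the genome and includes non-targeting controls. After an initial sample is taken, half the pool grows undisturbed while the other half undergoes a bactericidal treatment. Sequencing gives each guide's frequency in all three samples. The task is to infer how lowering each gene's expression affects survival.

A guide's final frequency is proportional to its starting frequency multiplied by its growth and survival. Thus B = log2(untreated/initial) measures baseline fitness, and S = log2(stressed/untreated) measures stress response, provided enough cells remain to count.

Guides pairing with the coding strand repress strongly. For a ribosomal gene, growth nearly stops, counts approach zero, and S becomes noise. Template-strand guides remove only a little expression. Most genes tolerate that, but dosage-sensitive genes yield slower, viable cells. It follows that these guides are the only measurable loss-of-function alleles for such genes. Discarding them loses hits, using them as controls biases the null, and averaging across strands mixes different perturbations.

Therefore, average S over coding-strand guides where at least two have adequate counts. For essential genes lacking these, report a labeled template-strand average. Calculate Z = (gene mean − non-targeting mean)/non-targeting standard deviation, and apply Mann-Whitney tests with multiple-testing correction.

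Because reduced translation tends to protect, plot template-strand guides by function and expect a positive ribosomal shift. Flat scores may only reflect insufficient repression. Finally, extra untreated doublings also raise S for slow growers, so verify protection with absolute colony counts.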